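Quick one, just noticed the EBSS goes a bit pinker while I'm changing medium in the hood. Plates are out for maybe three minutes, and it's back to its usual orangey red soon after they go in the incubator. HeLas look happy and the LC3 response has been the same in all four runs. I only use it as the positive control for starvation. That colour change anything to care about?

No, that's normal. EBSS is buffered with bicarbonate, so it loses CO2 in room air, the pH rises a little and the phenol red turns pinker. Back in the incubator it takes up CO2 again and the colour returns. Three minutes of that won't matter for a starvation control, as your four consistent runs bear out, so carry on as you are.

Just keep the bottle tightly capped, since it loses CO2 too, particularly as it empties. If you get through it slowly, well-filled 50 ml aliquots hold their pH better.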